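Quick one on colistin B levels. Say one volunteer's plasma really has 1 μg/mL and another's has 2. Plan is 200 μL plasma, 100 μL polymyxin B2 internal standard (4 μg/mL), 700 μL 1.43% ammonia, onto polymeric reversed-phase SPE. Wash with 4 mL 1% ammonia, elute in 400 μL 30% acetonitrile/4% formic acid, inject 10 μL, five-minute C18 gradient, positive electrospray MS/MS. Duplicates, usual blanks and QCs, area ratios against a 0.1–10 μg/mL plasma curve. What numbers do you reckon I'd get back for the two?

Reading an area ratio against a plasma curve assumes that the unknown behaves like the spiked blank plasma used for calibration. It must give similar recovery and ionisation relative to the internal standard, and contain nothing that generates extra analyte.

Donors differ in phospholipids and other components that can alter electrospray response, so ionisation is the first consideration. Here, dilution and the 4 mL wash remove salts and most protein, while elution with only 30% acetonitrile leaves most phospholipid on the sorbent. Polymyxin B2 differs from colistin B by one residue, phenylalanine for leucine, and carries the same five amines. It should track extraction and adsorption losses closely, and residual suppression reasonably well despite a slightly different retention time. Erasing the difference between these volunteers would require a twofold donor effect on the ratio itself. A rough expectation for ordinary plasma after this cleanup is 10% or less.

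The other consideration is that spiked plasma contains no prodrug. If the volunteers received colistimethate, some could hydrolyse to colistin during storage or extraction. That matters chiefly in early post-dose samples, where the prodrug is in large excess, and calls for cold, prompt processing and a prodrug-only QC. Nothing stated indicates such an excess, and volunteer plasma otherwise closely resembles the calibration material.

Both concentrations sit comfortably within the curve, and the internal standard is equivalent to 2 μg/mL in plasma, which suits them well. The results should be about 1 and 2 μg/mL, roughly 0.9 to 1.1 and 1.8 to 2.2, with the twofold difference preserved. No dilution correction is needed, because the calibrators go through the same steps.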